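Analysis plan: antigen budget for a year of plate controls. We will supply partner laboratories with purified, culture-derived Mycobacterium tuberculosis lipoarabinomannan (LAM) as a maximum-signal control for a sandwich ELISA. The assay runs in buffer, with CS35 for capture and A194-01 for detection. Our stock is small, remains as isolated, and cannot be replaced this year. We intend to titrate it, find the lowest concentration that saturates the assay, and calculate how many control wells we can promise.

The budget will be based on deacylated LAM. Native LAM needs about 8 to 10 times the concentration to saturate this antibody pair, so titrating only the stock as isolated would greatly understate what it can supply. Base probably uncovers arabinan epitopes by removing succinate and other esters.

Preparation. We will incubate a pilot portion in 0.25 N NaOH, initially trying two hours at 37 °C, then neutralize and desalt it. A mock portion will receive the same handling without base. We will measure recovered carbohydrate in both and match their concentrations, so that handling losses do not distort the comparison.

Measurement. Wells will be coated overnight at 4 °C with CS35 at 10 µg/mL in PBS and blocked with 1% BSA for 60 minutes. Twofold dilutions of each portion in PBS, starting at 12.5 ng/mL, will incubate for 90 minutes at room temperature. Detection will use biotinylated A194-01 at 250 ng/mL, streptavidin-HRP for 25 minutes, and TMB, with washes between reagents. Any series that falls short of a plateau will be extended upward.

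Quality checks. If the curves coincide, we will recheck recovery and use HSQC NMR to confirm loss of the acylated arabinose cross peak near 4.85 ppm (¹H) and 79.2 ppm (¹³C). We will not assess the product by coating it on polystyrene, where deacylation sharply reduces the CS35 signal.

Calculation. For each preparation, the number of wells equals the stock mass times the fraction recovered, divided by the product of saturating concentration and well volume. This calculation concerns saturation and will support no claim about detection limits.

Decision. Once the pilot confirms the shift and adequate recovery, we will treat the stock allotted to controls, promise the number of wells calculated for treated LAM, and label every vial for CS35/A194-01 capture assays only.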